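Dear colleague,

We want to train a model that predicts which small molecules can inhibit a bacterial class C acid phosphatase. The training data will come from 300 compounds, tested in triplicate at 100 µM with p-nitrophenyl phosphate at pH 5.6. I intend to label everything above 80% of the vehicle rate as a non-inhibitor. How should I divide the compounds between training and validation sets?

Dear colleague,

Before dividing them, notice that a general label is being assigned from one assay setting. If compounds behave differently in other settings, the labels carry a systematic error, and validation won't expose it because the held-out data share it. Your non-inhibitor class would absorb anything that is inert or stimulatory in acid, including compounds that inhibit elsewhere. The model could score well while learning to dismiss them.

This is a real possibility for your enzyme class, where one ligand can stimulate at pH 5.6 and inhibit at pH 8. We know neither the reason nor the frequency, so no calculation can correct the labels.

Measure all 300 at pH 8 in Tris as well, increasing enzyme or incubation time as needed for a measurable, linear rate. Quench both series in NaOH and store two values per compound, each relative to vehicle at its own pH. Label a compound negative only if it inhibits at neither. Then make your split by compound, keeping each pair of values together.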